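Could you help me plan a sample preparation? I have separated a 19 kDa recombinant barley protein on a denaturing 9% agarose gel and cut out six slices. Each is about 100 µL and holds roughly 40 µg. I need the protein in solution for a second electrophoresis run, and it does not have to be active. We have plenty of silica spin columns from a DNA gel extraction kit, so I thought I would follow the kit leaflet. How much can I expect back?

Expect little from the leaflet's procedure. Protein appears to bind the silica and then resist elution, possibly because heating oxidizes it into crosslinked aggregates. The change that matters most is adding a thiol before you melt the slice. Putting it only in the eluent is insufficient.

Give each slice 1 mL of 7.5 M NaI and 400 µL of 3.75 M NaCl. The resulting 5 M NaI and 1 M NaCl bind protein better than guanidine buffers, and your agarose ends up at a suitable 0.6%. Add 15 mg of fresh DTT, which makes about 1%. Because your protein is under 25 kDa, bringing the pH just below 5 will help modestly.

Now heat only until the gel dissolves, and spin the liquid through in portions. Rinse with absolute ethanol, since 70% ethanol washes protein off. Elute with 0.1% SDS in 20 mM Tris, pH 8.

You may get around three quarters back. The size of the thiol's benefit is uncertain, so first process one slice with DTT and one without, and compare the eluates by SDS-PAGE.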